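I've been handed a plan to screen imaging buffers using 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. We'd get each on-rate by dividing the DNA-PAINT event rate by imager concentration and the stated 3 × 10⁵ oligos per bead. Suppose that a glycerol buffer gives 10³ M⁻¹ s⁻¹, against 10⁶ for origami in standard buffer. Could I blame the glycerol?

That denominator is a holding capacity. Whenever a rate is shared out among targets that a probe can't all use, each looks sluggish. Unusable or missing docking sites would drag my on-rate down, and I'd condemn a harmless buffer.

So I couldn't. These beads can show about a thousandth of their nominal sites, just hundreds each, which could explain the entire difference. Crowding is suspected but untested.

First I'll count sites in standard buffer, imaging whole beads by HILO with astigmatism at 500 pM for 30 minutes. I'll merge localizations into events and invert a kinetic simulation for each bead. Because that count assumes the origami on-rate, it can't independently establish an absolute one. I'll use it as my denominator and report each buffer relative to the standard.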